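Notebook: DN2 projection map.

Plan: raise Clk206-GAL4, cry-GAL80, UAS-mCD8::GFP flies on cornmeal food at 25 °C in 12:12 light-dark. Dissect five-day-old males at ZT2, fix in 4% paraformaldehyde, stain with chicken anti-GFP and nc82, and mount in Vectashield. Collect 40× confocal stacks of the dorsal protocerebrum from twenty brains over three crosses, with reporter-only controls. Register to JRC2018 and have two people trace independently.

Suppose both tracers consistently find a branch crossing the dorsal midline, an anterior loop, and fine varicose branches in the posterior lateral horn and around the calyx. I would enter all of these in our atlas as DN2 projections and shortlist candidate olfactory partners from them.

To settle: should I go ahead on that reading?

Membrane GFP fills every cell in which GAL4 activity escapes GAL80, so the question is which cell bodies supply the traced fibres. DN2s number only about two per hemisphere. Has it been shown that cry-GAL80 silences all the others? Repression depends on the balance of GAL80 and GAL4 in each cell, and a cry promoter transgene need not supply enough in every CRY-positive group. A whole group could stay labelled in every brain. Each cell type in the parent driver therefore remains a candidate until it is seen to lack GFP, and neither nc82 nor reporter-only controls establish that.

The branches themselves give reason for concern. CRY-positive DN1as arborise in the posterior lateral horn and around the calyx, while s-LNv axons end near the DN2 somata. If these cells escape repression, both tracers could reproducibly merge their fibres with DN2 fibres, and the olfactory shortlist could describe DN1a partners.

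The full pattern should not be entered as DN2 projections. First inventory the labelled somata in whole-brain stacks, using position with PER and PDF staining, and exclude the known arbors of any DN1as and s-LNvs present. Then confirm the remaining branches with an independent, narrower DN2 driver. Until then, the midline branch and anterior loop are provisional, and the lateral horn and calyx branches should generate no DN2 partner shortlist.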